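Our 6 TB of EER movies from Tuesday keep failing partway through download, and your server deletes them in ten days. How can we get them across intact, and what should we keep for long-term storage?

Use a transfer that can resume, and ask us today to hold the deletion until you've verified your copy. Globus is my first choice if both ends have it, because it retries automatically and checks each file. With SSH access, run rsync -avP user@server:/path/session/ /destination/session/ inside tmux on a wired machine, repeating it after any interruption. Avoid browser downloads and single giant archives.

Check the destination first. If it fails at the same total size, suspect a quota or full disk. Failure after a similar time suggests a timeout or the computer sleeping, while random drops point to Wi-Fi or the VPN. If it's always the same file, send us its name so we can check the original.

Expect about 17 hours at 100 MB/s, or a week at 10 MB/s. If you aren't well along in two days, arrange to bring or courier us a drive of at least 8 TB, agreeing the format beforehand.

To confirm everything is intact, ask us for a SHA-256 manifest made from the originals and run sha256sum -c on it at your end. Transfer any failures again, then motion-correct a few dozen movies before giving us the go-ahead to delete.

For the long term, keep the original EER files, the matching gain reference, any defect file and the EPU metadata, including the XML files that record beam shifts. Add a note of the pixel size, voltage, Cs, total dose and sample. Copy these small files first, since the gain reference is easily forgotten. Later, add the final particle coordinates and alignments, half maps, masks, models and job settings. Corrected micrographs and extracted particles can be regenerated.

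Store two copies in separate places, ideally one on institutional tape, for as long as your funder requires, often ten years. If space is tight, relion_convert_to_tiff can shrink the movies, but it fixes the frame grouping and sampling permanently. At publication, EMPIAR will archive the raw data for free.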